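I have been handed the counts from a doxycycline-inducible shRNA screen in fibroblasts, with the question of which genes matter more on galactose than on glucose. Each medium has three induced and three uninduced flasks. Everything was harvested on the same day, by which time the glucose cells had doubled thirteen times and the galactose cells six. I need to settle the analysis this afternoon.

Dividing log2 fold changes by doublings tempts me, but hairpins that level off equally in both media would look galactose-specific. I'll plot long-screen against short-screen changes first. If the trend bends, I'll estimate each hairpin's doublings as n = m + log2((x + 0.5)/b), with m culture doublings, x induced counts per million and b the uninduced mean. I'll align all induced samples together by cyclic LOESS, giving n*, then rebuild counts as b × 2^(n* − m), rescaled to original totals and rounded. Before testing DESeq2's medium-by-exposure interaction, I'll replot: a slope near one calls for induced/uninduced coding, while 13/6 calls for generations.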